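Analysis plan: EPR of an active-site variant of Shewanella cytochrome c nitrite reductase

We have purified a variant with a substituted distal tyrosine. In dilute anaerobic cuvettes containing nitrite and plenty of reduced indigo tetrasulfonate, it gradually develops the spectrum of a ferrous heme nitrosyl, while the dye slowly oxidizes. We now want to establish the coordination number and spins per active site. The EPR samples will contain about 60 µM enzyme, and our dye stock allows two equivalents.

The obvious preparation is to mix enzyme, nitrite and dye and freeze after a few minutes. We will not rely on it, because continuing dye oxidation suggests that the nitrosyl releases NO and must be remade. Two equivalents cannot sustain that, so we could lose half to two thirds of the signal. Excess free NO will drive the dissociation backward.

We will also wait. Variants can need over an hour, probably because slow departure of the proximal ligand pulls an unfavorable reduction forward. The completed fraction is 1 − 2^(−t/t½), only a fifth at ten minutes for a 30-minute half-life.

1. We will prepare 20 mM diethylamine NONOate (DEANO) in anaerobic dilute NaOH at pH 11 or above. It releases NO when neutralized.
2. We will rehearse the ratios below with 10 µM enzyme in a capped 1 mm cuvette, following the rise at 375–380 nm and fall near 410 nm. The heme plateau after donor addition will set the freezing time.
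3. We will combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced dye in anaerobic 50 mM HEPES, pH 7.
4. After 30 minutes, we will freeze a portion as a reference.
5. We will add 27 µL of DEANO per 300 µL remaining. This supplies 30 equivalents and dilutes the enzyme to 55 µM.
6. We will incubate capped for 60 minutes, or the rehearsed time, and freeze anaerobically.
7. We will count spins by double integration against Cu-EDTA near 100 K at nonsaturating power, correcting for dilution.

The donor should raise intensity toward one spin per site with little change in shape. A sharp triplet at g = 2.01 and a broad feature near 2.07 will indicate five-coordination. We will also simulate any six-coordinate component, since the donor may alter the proportions.

These conditions are working values, and the product may lie off the catalytic cycle.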